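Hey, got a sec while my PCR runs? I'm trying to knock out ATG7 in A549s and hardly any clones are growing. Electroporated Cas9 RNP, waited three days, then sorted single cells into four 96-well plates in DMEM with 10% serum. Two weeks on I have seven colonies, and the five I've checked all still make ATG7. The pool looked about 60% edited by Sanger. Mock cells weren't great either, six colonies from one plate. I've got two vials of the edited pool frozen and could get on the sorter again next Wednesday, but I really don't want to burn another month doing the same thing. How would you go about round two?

I'd fix cloning survival first, since even mock gave only 6%. Five ATG7-positive clones isn't surprising either, as 60% editing includes in-frame indels and every allele needs disrupting.

Thaw one vial now and blot for ATG7 against mock. If it's clearly reduced, sort Wednesday. If not, re-electroporate with two or three guides in one early exon first.

Sort healthy, subconfluent cells with a 100 µm nozzle at low pressure into 50% filtered conditioned medium with 20% final serum. Do six plates plus a mock, and leave them alone for a week. If only mock recovers, suspect ATG7 loss and keep the slow growers.

As insurance against sorter damage, seed 100 to 300 cells per 10 cm dish and pick colonies. Screen about 30 by blot, then confirm by sequencing and absent LC3-II.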